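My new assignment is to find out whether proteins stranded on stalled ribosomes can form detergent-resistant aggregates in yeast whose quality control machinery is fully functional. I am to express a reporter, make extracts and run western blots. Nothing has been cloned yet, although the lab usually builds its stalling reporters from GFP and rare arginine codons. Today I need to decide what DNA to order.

Rushing ahead with lysine-free GFP could leave me wrongly reporting that these cells make no aggregates. Losing lysines would protect the chain from Ltn1 and favour CAT tails, the alanine-threonine extensions made by Rqc2. Yet that GFP builds up poorly, and with an arginine stall I should expect tails alone in plain extracts. Misfolding might explain its scarcity, though that is unproven.

So my main decision is which protein can spare its lysines. I'll order HA-tagged Protein A ZZ, with preferred arginine codons replacing them and none left in tags or linkers. It will run without a stop into a hammerhead ribozyme and in-frame GFP. Cleavage leaves no poly(A) to encode new lysines. I can't tell how much each element matters, so they stay together.

I want four versions, with or without lysines and with or without a stop before the ribozyme. The stop pair must look similarly abundant. After a five-minute, 1,000 g spin and boiling in SDS, I'll blot the entire gel, seeking RQC2-dependent material far above the tailed smear.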